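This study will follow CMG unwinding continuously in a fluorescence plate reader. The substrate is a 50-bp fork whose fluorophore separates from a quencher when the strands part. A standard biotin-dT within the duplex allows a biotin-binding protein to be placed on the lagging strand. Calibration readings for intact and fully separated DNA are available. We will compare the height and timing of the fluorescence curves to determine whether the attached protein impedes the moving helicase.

The primary comparison will use wells in which CMG is loaded in ATPγS before traptavidin or buffer is added. Once binding is saturated, unwinding will be started with 2.5 mM ATP, excess free biotin and single-stranded competitor. Pre-coated forks are unsuitable for this comparison because they can lose about half their amplitude, apparently through poorer loading. That effect may vary with geometry, so they will form a separate control arm.

Fluorescence cannot show whether the obstacle stayed attached. We will use traptavidin because streptavidin dissociates from standard biotin-dT in duplexes despite being stable on single strands. Retention will be checked by gel shift after a helicase-free biotin challenge of the duplex, matching the run's length and temperature. Substantial loss will require a different attachment, such as a PEG4 spacer.

Fraction unwound will be calculated as (signal − intact signal)/(separated signal − intact signal). A deficit restricted to pre-coated forks will be assigned to loading. A delay in CMG-first wells will prompt melting measurements with and without protein before any steric interpretation.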